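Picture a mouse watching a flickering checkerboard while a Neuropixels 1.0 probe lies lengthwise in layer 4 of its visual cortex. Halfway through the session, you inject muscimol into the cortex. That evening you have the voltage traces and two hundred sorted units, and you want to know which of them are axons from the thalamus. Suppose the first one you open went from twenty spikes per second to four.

Would you call it cortical? Look at the cells next door first. If they are barely firing at all, four spikes per second is a lot. Thalamic axons can drop by four fifths under this drug, for reasons that remain unsettled.

So divide after by before, using stable waveforms in thoroughly silenced tissue. Think roughly twenty percent left for axons and two percent for neurons, with no proven boundary between them.

Now, a poorly silenced neuron also keeps firing, so you need the shape too. Hold on to your small, messy clusters. Average up to fifty thousand raw spikes across the probe, correct the sampling offsets, and clip the display near five microvolts. An axon's brief spike is trailed by a second peak, over a millisecond long and more than ten channels wide.

With both signs, say "putative axon." With only one, withhold judgment. Labs report mixed results, so test it yourselves: put 100 nanoliters of 100 micromolar tetrodotoxin into the visual thalamus, and see whether those last spikes disappear.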